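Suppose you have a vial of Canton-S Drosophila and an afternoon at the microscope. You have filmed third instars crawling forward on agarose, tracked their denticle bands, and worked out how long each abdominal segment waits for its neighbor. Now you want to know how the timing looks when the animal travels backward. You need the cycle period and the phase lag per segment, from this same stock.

You could wait all afternoon for usable footage, because spontaneous reversals rarely exceed two waves. Prodding acts only for a moment. So tease a single filament out of dental floss, tie it around the thorax until it dents the body without cutting, and leave it there as you film. The continuing squeeze produces runs of three to ten backward waves. Their abdominal phase lags are not detectably different from the isolated nervous system's, although the evidence is limited. Practice the tightness on spare larvae, and remember that induced crawling may differ in speed from spontaneous crawling.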